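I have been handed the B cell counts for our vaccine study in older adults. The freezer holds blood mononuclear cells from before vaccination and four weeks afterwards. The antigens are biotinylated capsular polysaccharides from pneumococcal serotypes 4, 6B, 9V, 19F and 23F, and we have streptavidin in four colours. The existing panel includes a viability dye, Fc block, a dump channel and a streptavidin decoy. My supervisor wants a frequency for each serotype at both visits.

First I should ask whether these sugars could stick to B cells by a route my gates cannot detect. That happens with sialylated capsules, such as those of group B Streptococcus, which apparently engage Siglecs on some B cells. Those cells pass dump, decoy and dual-colour gates, so that work calls for an anti-Siglec-9 block.

My five capsules are pneumococcal and carry no sialic acid. That route is absent, and the existing panel will do without a Siglec blocker.

Four colours give me 4 × 3 / 2 = 6 pairs, so I will assign five and leave one empty for background. I will assemble each colour separately at a 4:1 molar ratio of polysaccharide to streptavidin, quench with 28 µM biotin, and spin out aggregates at 2,500 × g for five minutes.

After viability dye, Fc block and surface markers, I will stain with multimers at about 5 µg/mL for 30 minutes on ice and wash. For each visit, I will divide the cells showing only their assigned pair by total B cells.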